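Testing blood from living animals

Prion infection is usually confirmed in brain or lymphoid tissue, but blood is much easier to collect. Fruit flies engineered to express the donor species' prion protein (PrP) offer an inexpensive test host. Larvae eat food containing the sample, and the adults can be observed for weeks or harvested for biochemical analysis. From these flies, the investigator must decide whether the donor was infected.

Choose the readout to suit the sample. Infected brain causes both neurological decline and RT-QuIC seeding in fly heads, whereas infected blood can cause decline alone. Relying on seeding therefore produces false negatives. Measure climbing repeatedly and record deaths, comparing each sample with matched uninfected blood in both PrP and non-PrP flies. Significantly faster climbing loss confined to PrP flies is a presumptive positive, which shortened survival reinforces. Use blood from an infected animal as the positive control, never brain-spiked blood. Field accuracy remains unknown, so verify positives independently in the donor.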